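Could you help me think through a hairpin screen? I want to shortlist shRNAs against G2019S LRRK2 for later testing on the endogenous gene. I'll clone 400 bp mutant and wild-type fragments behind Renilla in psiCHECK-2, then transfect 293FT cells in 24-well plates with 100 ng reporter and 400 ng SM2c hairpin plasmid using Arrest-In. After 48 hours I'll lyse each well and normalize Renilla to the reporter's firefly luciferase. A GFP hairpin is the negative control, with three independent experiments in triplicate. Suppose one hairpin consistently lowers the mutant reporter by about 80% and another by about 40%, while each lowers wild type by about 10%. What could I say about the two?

Renilla reports on the transcript carrying your target, while firefly comes from the same plasmid, so their ratio largely corrects for transfection efficiency and cell number. Comparison with the GFP hairpin accounts for the general effects of expressing a hairpin. Since the two reporters differ only at the mutation, a reproducible gap between them reflects discrimination of that base.

Could a 400 bp fragment mislead you about the full transcript? Folding, bound proteins and hairpin dose can all differ at the endogenous gene, so the exact percentages may shift. However, both hairpins must overlap the same nucleotide, and the fragment preserves their local sequence context. There is little reason to expect a gap this large to reverse, and the reporter is well suited to making a shortlist.

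The useful comparison is how much expression remains. The first hairpin leaves about 20% of mutant and 90% of wild type, a roughly 4.5-fold preference. The second leaves about 60% and 90%, a roughly 1.5-fold preference. A difference of that size, repeated across three independent experiments, is well beyond ordinary dual-luciferase scatter.

You could say that both hairpins preferentially silence the G2019S reporter while largely sparing wild type, and that the first is clearly more effective and more allele-selective under these conditions. Take the 80% hairpin forward as your lead for endogenous testing, and keep the 40% hairpin as a weaker backup.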